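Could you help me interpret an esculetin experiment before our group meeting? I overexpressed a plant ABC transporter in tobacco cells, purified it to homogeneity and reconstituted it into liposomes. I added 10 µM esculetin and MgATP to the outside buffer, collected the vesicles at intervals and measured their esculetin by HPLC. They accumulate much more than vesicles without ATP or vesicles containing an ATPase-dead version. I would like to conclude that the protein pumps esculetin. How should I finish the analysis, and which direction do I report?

An esculetin peak represents the whole pool only while esculetin stays chemically unchanged. Living plant cells glycosylate it quickly, which can make an exporter resemble an importer. Your purified liposomes have no conjugating enzymes, so you can take the accumulation at face value.

Plot vesicle esculetin against time, subtract the ATP-free background and divide the initial slope by the amount of protein. Report ATP-dependent transport into the lumen. Only transporters with their cytosolic domains facing outward can reach the ATP, so this corresponds to pumping out of the cytosol.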